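Would counting more seedlings reveal an effect that cancels within each one? After transfer to fluridone, a carotenoid synthesis inhibitor, Arabidopsis branches more along its existing root and less along new growth. Totals can match controls however many plants are counted, until the zones are scored apart. Replication sharpens a sum without separating its terms.

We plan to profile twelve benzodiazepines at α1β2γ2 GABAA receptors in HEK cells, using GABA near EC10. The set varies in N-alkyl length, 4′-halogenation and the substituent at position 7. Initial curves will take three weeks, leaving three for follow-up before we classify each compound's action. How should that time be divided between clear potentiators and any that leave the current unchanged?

Each current, like each root count, is a balance. Potentiation at the classical benzodiazepine site corresponds to the old zone, and inhibition elsewhere to the new. Their cancellation probably accounts for the flatness of some 4′-halogenated compounds. Dropping flat compounds would miss this, and merely repeating their curves would lend confidence to a false label of "inactive".

A root can be divided with a pen mark, but a receptor requires the antagonist flumazenil. Clear potentiators initially need it only near their EC50 and EC80. Reserve the longer sessions for flat or inhibitory compounds, each of which needs 1–3000 nM curves with and without 3 µM flumazenil. Schedule at least four independent experiments, with time-matched controls and fresh cells where washout is poor. Analyse these for a concentration-dependent decline below the GABA-plus-flumazenil baseline.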